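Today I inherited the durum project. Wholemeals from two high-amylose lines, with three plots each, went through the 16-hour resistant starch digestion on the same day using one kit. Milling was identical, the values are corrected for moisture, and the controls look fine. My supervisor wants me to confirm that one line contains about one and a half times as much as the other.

Running them together was sensible, but I only know the ratio for one pancreatic α-amylase lot. Another lot could double one wholemeal's reading and raise the other's much less. Neither kit controls nor purified starch would be likely to warn me.

I will note the original lot number and rerun all six flours with a different lot, changing nothing else. Then I will calculate the ratio separately for each. If they conflict, my supervisor gets both figures, and I will call one line higher only if both lots support that.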